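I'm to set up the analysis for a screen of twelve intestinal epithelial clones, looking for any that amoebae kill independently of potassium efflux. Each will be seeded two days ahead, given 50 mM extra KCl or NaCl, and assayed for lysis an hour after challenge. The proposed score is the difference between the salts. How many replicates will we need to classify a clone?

Before calculating power, I need to know what this difference can show. Its zero is set by wells that are heavily treated themselves. Whenever a reference shifts in the same direction as the treatment, subtraction removes real effect, and replication only makes the understatement more precise.

I'm reminded of tumour clusters in which some cells carry an added gene. Their apparently unmodified neighbours detach even more than they do, possibly under their influence, so using the neighbours as controls makes a gene that promotes detachment seem to prevent it. The biology is different, but I face similar arithmetic.

My shifted reference is NaCl. At 50 mM it can stop nearly nine-tenths of amoebic killing in intestinal cells, for reasons still unsettled. Ordinary clones could score near zero and be picked as potassium-independent. Choline chloride protects too, so swapping controls won't do.

I'll spend the wells on doses first. Each clone gets no-addition wells and doubling series of all three chlorides from about 1.5 to 50 mM, plus potassium sulfate at half the molarity to confirm KCl's potency. The score will be each control's half-inhibitory concentration divided by KCl's, with values reliably above one supporting selectivity. I'll set replicate numbers from that ratio's day-to-day variation in a pilot.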